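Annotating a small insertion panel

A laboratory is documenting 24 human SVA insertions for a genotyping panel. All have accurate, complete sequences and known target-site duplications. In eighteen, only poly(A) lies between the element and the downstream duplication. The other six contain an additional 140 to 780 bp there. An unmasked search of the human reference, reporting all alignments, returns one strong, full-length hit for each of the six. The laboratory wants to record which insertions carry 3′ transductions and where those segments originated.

The conventional rule, which accepts segments of at least 30 bp with a unique genomic match, is adequate for this panel.

That rule undercounts in two circumstances. Some transductions are as short as about 9 bp, often comprising only the parent's target-site duplication, and must be recognized by comparison with candidate parents and their flanks. Others match several loci because sibling insertions carry the same DNA, and those copies must be distinguished from the origin. Here the shortest additional segment is 140 bp, and each has a single strong hit. Neither filter removes anything, so annotation proceeds in the ordinary way.

First, record the boundaries of each element from its alignment to the subfamily consensus. Enter the eighteen insertions with plain tails as having no 3′ transduction.

Second, trim the poly(A) from the six additional segments and apply the length and uniqueness criteria. All six pass. Record the chromosome, coordinates and strand of each match.

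Third, view each locus in a genome browser as a routine check on the assignment. An original locus is ordinary flanking DNA, with no tail following the match, and it is usually present in chimpanzee.

Fourth, look upstream for a source SVA in the available assemblies and the laboratory's own insertions. Where one exists, confirm that its target-site duplication occurs in the transduced segment. Where none is found, report the origin alone. Source elements can be rare or lost, and their absence does not invalidate a clear origin.

Finally, group any insertions that share a segment, verify that their origins agree, and count each insertion once. The result is six of 24, or 25%. This proportion describes the panel itself, since a small set chosen for genotyping need not represent SVA insertions generally.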